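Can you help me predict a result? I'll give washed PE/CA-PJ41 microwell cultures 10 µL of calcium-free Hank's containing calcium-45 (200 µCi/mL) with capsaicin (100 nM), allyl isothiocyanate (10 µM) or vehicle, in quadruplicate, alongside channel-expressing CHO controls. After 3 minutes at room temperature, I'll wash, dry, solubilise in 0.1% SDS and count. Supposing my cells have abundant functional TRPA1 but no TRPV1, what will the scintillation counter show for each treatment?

If I imagine this giving the wrong answer despite good CHO controls, I first suspect background peculiar to your cells. Each well receives 2 µCi, about 4.4 million disintegrations per minute, so even slight retention will register. However, your vehicle wells share the same plastic, cell surfaces and basal entry, so this background cannot readily mimic an agonist response. To mask one, its scatter would have to rival uptake through abundant open channels. With only three minutes of basal entry and thorough washing, I think that is unlikely.

The other step the CHO wells cannot check is whether your carcinoma cells detach during washing, particularly after stimulation. Hiding a severalfold response would require losing most of them, which I would not expect from such a brief, mild exposure. A look at the wells before drying would settle it.

I therefore expect allyl isothiocyanate to give counts clearly above vehicle, plausibly severalfold as a rough estimate, because 10 µM activates TRPA1 and the channel conducts calcium. Capsaicin at 100 nM does not activate TRPA1, so it should match vehicle, with both giving low but nonzero counts. The CHO controls should respond to capsaicin if they express TRPV1 and to allyl isothiocyanate if they express TRPA1.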